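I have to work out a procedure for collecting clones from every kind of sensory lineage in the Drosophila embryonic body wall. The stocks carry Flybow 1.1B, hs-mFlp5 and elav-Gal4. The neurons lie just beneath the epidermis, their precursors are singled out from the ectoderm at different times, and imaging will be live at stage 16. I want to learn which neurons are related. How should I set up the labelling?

Imaging depth, the obvious worry in a live embryo, hardly matters for cells this superficial. The staggered appearance of the precursors matters more. When a short stimulus works only on cells that have reached a certain point, its timing selects both the families that get marked and the generation at which marking begins.

With one very early shock I might miss late sensory precursors. I might also mark only one branch of a family, and then call two related neurons unrelated.

That is conjecture for the body wall. It comes from the nerve cord, where Flybow recombination is thought to follow neuroblast delamination, and often the first division, instead of occurring in the neuroectoderm. Separate shocks at stages 5–8 and stage 11 are used to cover those lineages.

I'll borrow both windows for a pilot, using one-hour collections and a single 28-minute shock at 37°C per cohort. I'll list organ types by cohort and move the shock toward the emergence of any scarce precursor. Because first-born cells may be left out, a neuron's exclusion from a clone will need confirming by DiI labelling of single ectodermal cells.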